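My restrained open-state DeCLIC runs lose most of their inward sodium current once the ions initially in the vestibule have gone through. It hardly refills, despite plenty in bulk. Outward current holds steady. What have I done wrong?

My best bet is that your restraints are holding the entrances to the vestibule too narrow. In pentameric channels, ions can enter through lateral fenestrations between subunits as well as along the axis, and these can be constricted in a deposited structure even when the pore is open. Your initial current would then be the preloaded ions draining away. Outward current can persist because ions driven into the vestibule accumulate until they escape.

Relax first and restrain afterwards. Release the protein over 20 ns and remove any leftover cylinder restraint on the ions. Run about four 1 µs replicas without a field, since relaxation can take over half that time. Once domain RMSDs and entrance radii plateau, choose at least two snapshots with hydrated gates, as conductance depends on the frame. Restrain each backbone to its own snapshot at 5 kcal/mol/Å², leaving side chains free, and run three replicas of about 200 ns per voltage. DeCLIC may not widen this way, so compare both current directions with your existing runs and any recordings.

If the pore collapses, try relaxing with only the transmembrane C-alpha atoms restrained, starting around 200 to 500 kJ/mol/nm², or use flat-bottomed distance restraints between M2 helices.

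The next suspect is the charge around those entrances. Retained calcium or protonated acidic residues could discourage sodium entry, so check that both match your intended conditions. If sodium instead sits on carboxylates for tens of nanoseconds, check that your force field's ion pair corrections are active.

The third possibility is that a high voltage empties the vestibule faster than diffusion refills it, since little of the field falls across the entrances. Halving the voltage should then ease the depletion while barely changing the late inward current.

To tell these apart before rerunning, trace how sodium leaves the vestibule in your outward runs, then inspect those routes and the fenestrations in the inward runs using sodium and water density maps. Narrow, poorly hydrated openings implicate the restraints, wet openings that sodium avoids suggest charge, and free but infrequent passage suggests limited supply.

If strong asymmetry survives these changes, try another open structure, as this conformation may really rectify. Either way, calculate conductance only after vestibule occupancy has levelled off, because the initial burst will inflate it.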